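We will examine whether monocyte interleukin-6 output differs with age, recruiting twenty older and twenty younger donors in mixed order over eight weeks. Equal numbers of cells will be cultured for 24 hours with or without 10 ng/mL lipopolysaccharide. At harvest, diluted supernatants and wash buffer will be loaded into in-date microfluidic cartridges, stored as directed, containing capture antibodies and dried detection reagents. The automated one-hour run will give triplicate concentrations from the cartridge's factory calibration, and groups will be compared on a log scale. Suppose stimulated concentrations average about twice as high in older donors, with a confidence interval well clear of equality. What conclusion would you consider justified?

I start with the interleukin-6 leaving the monocytes. Some stays inside cells, is taken up again or sticks to plastic. Could those losses differ enough by age? Stimulated monocytes typically release nanograms per millilitre, and the cytokine is fairly stable in medium. Younger donors' cultures would have to lose an extra half of their output to create this gap, which I find implausible.

Next the supernatant is diluted, captured and detected. Too little dilution could saturate the assay, but that would generally compress a difference, and readings within the calibrated range settle the matter.

Finally, fluorescence becomes concentration through the factory curve. I wonder about bias without standards run alongside, but a shared proportional error cancels in a ratio. Cartridge variation should be roughly ten or twenty percent, and mixed recruitment spreads it across both groups, so it won't produce a doubling.

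I would conclude that, under these conditions, monocytes from the older donors release about twice as much interleukin-6 per cell plated over 24 hours of lipopolysaccharide stimulation. I would report the geometric mean ratio and its interval as an association with age, with the unstimulated values alongside to show whether baseline output also differs.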